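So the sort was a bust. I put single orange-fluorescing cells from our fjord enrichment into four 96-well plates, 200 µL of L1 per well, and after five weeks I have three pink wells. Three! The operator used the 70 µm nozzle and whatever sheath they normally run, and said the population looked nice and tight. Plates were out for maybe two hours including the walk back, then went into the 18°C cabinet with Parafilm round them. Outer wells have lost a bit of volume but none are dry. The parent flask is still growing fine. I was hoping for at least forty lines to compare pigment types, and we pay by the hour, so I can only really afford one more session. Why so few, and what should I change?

My best bet is that the cells arrived but couldn't grow alone. Single Synechococcus often fail in fresh medium without the bacteria that remove peroxide for them. In order of likelihood, I'd address these:

- The medium was too harsh for lone cells. Use L1 nutrients at one tenth strength in filtered fjord water of matching salinity, with 50 µM ammonium. Try adding catalase at about 10 U/mL, or 25% parent culture filtrate (0.1 µm).
- Light or warmth stressed them. Carry plates in a dark box near 18°C, then give them a week at 5 to 10 µmol photons/m²/s.
- The sort damaged or misplaced them. Ask for the 100 µm nozzle at about 20 psi, preservative-free sheath and an alignment check on the corner wells. A tight population doesn't establish viability.

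Modest evaporation wouldn't explain this, and a nanolitre or two of sheath won't change the salinity.

Before paying again, count the parent and hand-dilute it to 1, 10 and 100 cells per well in both the old and gentler media. At an average of one cell, about 63% of wells should grow if every cell is viable. Good growth in ordinary L1 points to the sort or the journey, while growth only at higher inocula or in gentler medium points to the well conditions. This takes several weeks, but may give you lines too.

Try filter plating alongside, which could spare you the sort. Embed a helper such as Alteromonas at 100,000 cells/mL in medium with 0.3% low melting point agarose. Overlay a 0.2 µm polyethersulfone filter, which keeps the helpers out while allowing chemical exchange. Apply 10 µL spots of about one cell each, dry them completely so bacteria can't swim, and allow four to six weeks. Not every strain grows this way, so compare colony counts with input, as poor recovery could skew your pigment types.

For the last session, use the winning medium and an exponentially growing parent, and bring 10 to 15 prefilled plates. Forty lines from ten plates needs about 4% recovery, against your current 0.8%. Include two plates at ten cells per well as insurance, and clone those later by dilution, pour plating or filter plating.

Keep the old plates another month and scan them for phycoerythrin fluorescence, which appears well before colour. Also, an orange gate misses strains without phycoerythrin, so add a red-positive, orange-negative gate if you want those pigment types.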